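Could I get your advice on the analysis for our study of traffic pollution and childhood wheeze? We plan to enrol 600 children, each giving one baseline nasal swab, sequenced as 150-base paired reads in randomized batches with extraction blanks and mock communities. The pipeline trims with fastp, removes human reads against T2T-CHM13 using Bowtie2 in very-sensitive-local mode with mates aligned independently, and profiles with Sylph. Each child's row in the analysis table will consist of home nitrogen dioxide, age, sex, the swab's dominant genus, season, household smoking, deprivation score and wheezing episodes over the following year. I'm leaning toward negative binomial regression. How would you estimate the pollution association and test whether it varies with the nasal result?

Negative binomial regression suits these counts, since a few children will probably account for many episodes. Randomized batches make it unlikely that processing will track pollution, and your sensitive host removal, followed by Sylph's genome-based matching, leaves little reason to fear human reads being called bacteria.

The weaker link is assuming that every swab yields a meaningful dominant genus. Nasal DNA is often overwhelmingly human, so some libraries may retain too few microbial reads for Sylph to detect anything, while others may return a lone genus or a reagent contaminant. Your blanks and mocks can expose this, but nothing in the table distinguishes a secure call from a poor one. Because inflammation could raise the human fraction and also relate to pollution and wheeze, dropping or mislabelling those children risks distorting the interaction. I cannot tell how many will be affected without knowing the yields.

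The nasal community might also lie on the pathway from pollution to wheeze, so it should stay out of the model for the overall association. With 600 children divided among genera, only fairly large differences in slope are likely to be detectable, and a null interaction will be weak evidence of uniformity.

Before looking at outcomes, define an indeterminate nasal result for swabs that resemble the blanks or fall below the microbial depth at which downsampled, well-covered swabs keep their dominant genus. Fit your negative binomial model to all children, adjusting for age, sex, season, smoking and deprivation, and report the rate ratio per 10 µg/m³ of nitrogen dioxide. Then add genus and its interaction with pollution, pooling genera with fewer than about 50 children and keeping indeterminate swabs as their own level. Use one joint likelihood ratio test of whether the slopes differ among the determinate groups, and present each group's rate ratio with its confidence interval.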